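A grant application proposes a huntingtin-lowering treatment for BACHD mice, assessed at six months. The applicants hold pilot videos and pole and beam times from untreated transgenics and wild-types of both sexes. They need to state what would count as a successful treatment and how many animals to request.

Sample size depends on the expected shift, so begin with how the times arise. A mouse may reach the bottom quickly through agility or, plausibly, through failing to brake. Despite poor rotarod performance, BACHD mice can finish ahead of wild-types between 2 and 12 months, as can young N171-82Q mice. Defining success as a shorter time could therefore reward deterioration.

Let Δ be the mutant mean minus the wild-type mean. Rescuing a fraction f shifts the mutant mean by −fΔ. When Δ is negative, an effective treatment makes mice slower. Published directions differ, so verify the sign in your pilot for this model, age and task.

With standard deviation σ and n mice per group, the treatment contrast has standard error σ√(2/n). For 80% power at two-sided 0.05, the shift must span 2.8 standard errors, giving:

n ≈ 16σ²/(fΔ)².

Calculate this for each sex. Because sedation could also lengthen times, make beam slips or rotarod performance primary, size the study on that measure, and accept slowing as benefit only when errors also decline.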